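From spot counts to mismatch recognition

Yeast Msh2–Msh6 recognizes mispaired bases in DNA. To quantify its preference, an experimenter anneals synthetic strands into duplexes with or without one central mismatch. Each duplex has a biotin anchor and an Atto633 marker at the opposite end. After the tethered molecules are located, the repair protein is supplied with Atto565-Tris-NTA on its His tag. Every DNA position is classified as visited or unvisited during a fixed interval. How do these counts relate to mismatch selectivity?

A position is scored whenever the protein's label lingers there. This can happen because the protein holds the DNA or because the marker dye holds the label, an interaction reported for this pair.

Let p be the fraction truly bound and a the fraction independently showing dye events. A position stays unvisited with probability (1 − p)(1 − a), so the observed fraction is

f = 1 − (1 − p)(1 − a) = p + (1 − p)a.

The difference between two substrates thus shrinks by the factor 1 − a. For illustration, a = 0.25 would turn true fractions of 0.60 and 0.04 into 0.70 and 0.28, reducing a fifteenfold preference to 2.5-fold.

Blank surface carries no marker, so it cannot supply a. A longer duplex leaves the marker exposed, and bleaching leaves its remnants, so neither guarantees that a is zero. However, the marker is needed only until the coordinates are known. Detaching it then eliminates the term, and the procedure follows.

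1. To make it detachable, place a restriction site about six bases from the labeled strand's 5′ end, as one would in a labeled PCR primer.
2. To preserve p, confirm that both duplexes are cut once, retaining the full footprint and flanking DNA.
3. To equalize conditions, load and map them sequentially in one field with fiducial beads. Minimize bleaching so that darkness will signify removal.
4. Digest without illumination or stage movement. Use conditions that brought spot loss to a plateau in a pilot with an enzyme-free control.
5. Wash away the digestion mixture, reimage, and correct drift. Exclude fluorescent survivors, for which a may still be positive.
6. Record while adding protein, and score the original coordinates using a radius drawn from measured registration offsets.

Lost DNA would also go dark, so verify retention by staining a spare digested chamber. The size of a, its mechanism, and its survival after bleaching are not established. Challenge cut and uncut matched duplexes with labeled protein and separately with free label, estimating a = (f_uncut − f_cut)/(1 − f_cut). If it is negligible, digestion is unnecessary.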